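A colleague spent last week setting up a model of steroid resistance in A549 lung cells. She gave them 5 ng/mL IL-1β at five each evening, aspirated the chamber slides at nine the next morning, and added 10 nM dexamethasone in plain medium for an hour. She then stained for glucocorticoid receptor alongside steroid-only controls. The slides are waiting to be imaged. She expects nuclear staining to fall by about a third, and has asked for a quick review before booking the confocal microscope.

She should expect nearly the steroid-only signal, because aspiration removed the IL-1β. Inhibition takes hours to develop, yet may not survive an hour without cytokine. A drop of roughly 30% applies when exposure continues through the challenge.

She should repeat the experiment with 5 ng/mL IL-1β in both media, alongside pretreatment-only, co-treatment-only and steroid-only chambers, all with identical medium changes. Evidence on washout is limited, so her slides could show a small deficit. However, she should interpret a null result only beside a continuous-exposure arm that shows inhibition.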